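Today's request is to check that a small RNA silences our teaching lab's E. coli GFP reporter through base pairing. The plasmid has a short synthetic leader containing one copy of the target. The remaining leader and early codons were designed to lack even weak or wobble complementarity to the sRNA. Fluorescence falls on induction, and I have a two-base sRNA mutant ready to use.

Would one matching target edit be enough? It can mislead when the mutated sRNA segment also pairs elsewhere on the message, leaving a second duplex unrepaired. Here the surrounding sequence was built without such matches, so there is only one site to fix.

I'll make the ordinary two-base compensatory reporter, preserving initiation signals and folding. Both reporters get empty vector and each sRNA, and I'll calculate repression as each reporter's vector fluorescence over its fluorescence with sRNA. If each responds only to its matching partner, I'll report direct pairing.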